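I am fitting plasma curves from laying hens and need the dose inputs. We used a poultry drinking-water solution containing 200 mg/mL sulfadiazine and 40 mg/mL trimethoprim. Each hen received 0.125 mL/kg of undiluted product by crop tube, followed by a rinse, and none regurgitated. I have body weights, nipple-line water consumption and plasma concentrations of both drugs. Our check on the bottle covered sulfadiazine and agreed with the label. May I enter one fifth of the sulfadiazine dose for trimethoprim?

You may. Separate assays at the drinker are needed when a combination travels from an aqueous stock through a medicator and pipework, where the less soluble drug can be left behind. Your crop tube put the undiluted product into the bird, so the labelled proportions apply.

Here is how I would proceed.

1. Enter the sulfadiazine dose as 200 mg/mL × 0.125 mL/kg, which is 25 mg/kg.

2. Enter one fifth of that, 5 mg/kg, for trimethoprim.

3. If your software expects absolute amounts, multiply by each hen's weight. For a 2 kg bird, enter 50 mg and 10 mg.

4. Set time zero to the moment of tubing, and model a single oral dose. Water consumption plays no part in this input.

5. Fit each drug to its own plasma measurements. With oral data alone, report clearance and volume as apparent values, CL/F and V/F, because bioavailability is unknown.

In your methods, say that doses were calculated from label strength and the volume administered. You can start fitting without further analysis of the bottle.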